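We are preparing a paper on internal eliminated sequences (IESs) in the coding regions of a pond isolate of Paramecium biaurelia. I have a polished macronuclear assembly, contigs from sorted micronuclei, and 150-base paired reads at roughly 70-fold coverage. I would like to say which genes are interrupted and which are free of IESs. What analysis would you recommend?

The natural first move is to realign each insertion and ask whether deleting one TA-bounded segment recreates the macronuclear sequence. That finds most IESs, but it can make an interrupted gene look free of them. When just a few retained bases separate two elements, the aligner fuses them into one insertion. The trial deletion then removes those bases and an extra TA, and both elements usually drop out.

Run that filter, but hold on to everything it refuses. Separately, map your micronuclear reads and mark positions where unusually many alignments stop, without requiring TA. For marks with no accepted IES, fetch the refused insertion or assemble the locus afresh.

Now try two deletions on all these candidates. Look for two closely spaced TAs in the macronuclear junction, allowing even one intervening base, and find that same stretch inside the germline segment. Each resulting element must be TA-bounded and at least about 26 bp long, counting one TA. Removing both must recreate the junction perfectly. Flag cases with several solutions.

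This procedure has no measured error rate, so check reads across the spacer and outer boundaries, and sequence a few PCR products from fresh DNA before classifying your genes.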